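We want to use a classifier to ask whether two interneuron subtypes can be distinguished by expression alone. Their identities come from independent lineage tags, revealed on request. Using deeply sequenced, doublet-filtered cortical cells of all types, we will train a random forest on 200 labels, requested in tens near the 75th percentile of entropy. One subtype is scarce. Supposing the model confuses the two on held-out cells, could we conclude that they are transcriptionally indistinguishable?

Circular labeling would be the first objection from most reviewers, but your lineage tags are independent of expression.

The weaker link is that you would be inferring something from a learner's failure while restricting what it learns from. Examples taken from a single, moderately difficult stratum are neither representative nor the most challenging. Such a learner can miss a real distinction, probably because the cases that define it lie beyond the stratum.

In your experiment, those cases would be the scarce subtype and the cells bordering its neighbour. Random selection would put about 50 of your 200 labels in the most uncertain quarter, while your rule largely bypasses it. That explanation hasn't been tested, but the outcome on filtered data is consistent: choosing around the 75th percentile gives poorer classifiers than choosing at random. Confusion could therefore reflect your training set, and you might merge two distinct subtypes.

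To make a negative result more informative, rely on the doublet filter for artifacts and request the ten highest-entropy cells in every round. Begin with about 20 cells covering the expected types, including tagged examples of both subtypes, because an unseen type that resembles a known one may never register as uncertain. Count how many of each enter training. If confusion persists with both well represented, report that this classifier could not separate them at this budget.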